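How does a sensible filter create a false absence?

The bacterial genome annotator Prokka drops protein genes that overlap a predicted RNA, however doubtful the prediction. Most genes pass, but a real one with such an overlap seems to be missing from the organism.

In single-cell sequencing, a deletion may be accepted only if every read from that chromosome shows it. Misaligned reads then disqualify many real deletions. Both filters demand something that true cases usually, but not always, provide.

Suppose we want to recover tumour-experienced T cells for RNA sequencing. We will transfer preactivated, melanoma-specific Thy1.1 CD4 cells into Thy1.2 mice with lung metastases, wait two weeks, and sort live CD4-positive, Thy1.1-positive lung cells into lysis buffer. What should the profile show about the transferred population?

The sort makes a usual trait obligatory, so any exceptions are lost before they can challenge expectations.

| Case | Requirement | Real cases lost |
|---|---|---|
| Annotation | No RNA overlap | Overlapping genes |
| Deletions | Complete agreement | Those with misaligned reads |
| Sorting | Surface CD4 | CD4-negative donors |

In this model, CD4-negative donors are numerous, richer in granzymes, better at killing and poorer at cytokine co-production. Expect a reduced yield and a profile that probably looks too helper-like. The sorted cells will underrepresent cytotoxicity and overrepresent polyfunctionality.

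Software can be rerun, but discarded cells cannot be sequenced, so change the sort beforehand. Identify donors by Thy1.1 alone, then collect CD4-positive and CD4-negative fractions separately. Confirm that the negative cells carry TCRβ and lack CD8 and non-T lineage markers. Sequence both fractions, and record their proportions to describe the whole population.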